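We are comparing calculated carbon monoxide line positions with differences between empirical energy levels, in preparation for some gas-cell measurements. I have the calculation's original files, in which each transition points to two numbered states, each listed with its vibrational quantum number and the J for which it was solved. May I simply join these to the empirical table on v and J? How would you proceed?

A line's position, intensity and lower state can all be correct in a compiled database while its branch letter, and hence its upper J, is wrong. Such entries need identifying against their parent list before any join. Your files, though, are the parent calculation, and upper J comes straight from the solved state without passing through a branch letter.

Go ahead and join both states on v and J for the same isotopologue. Subtract the empirical energy difference from each calculated position, apply no wavenumber cutoff, and list separately any transitions lacking empirical levels.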